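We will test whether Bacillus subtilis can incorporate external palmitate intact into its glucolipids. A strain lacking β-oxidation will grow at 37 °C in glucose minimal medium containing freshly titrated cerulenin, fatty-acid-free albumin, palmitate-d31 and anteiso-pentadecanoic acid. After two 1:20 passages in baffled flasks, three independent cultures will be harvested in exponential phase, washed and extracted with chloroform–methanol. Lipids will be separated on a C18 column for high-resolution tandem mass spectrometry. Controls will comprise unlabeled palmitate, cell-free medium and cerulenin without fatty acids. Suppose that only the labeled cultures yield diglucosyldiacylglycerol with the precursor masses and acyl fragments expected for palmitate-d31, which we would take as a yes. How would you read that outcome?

I start by asking whether deuterium could reach the glucolipid without the chain staying whole. Labeled fatty acids can be degraded to acetyl units and rebuilt, but this strain lacks β-oxidation and cerulenin suppresses synthesis. Even if both blocks leaked, rebuilding in ordinary water with unlabeled glucose would produce a spread of partly labeled chains. It would not recreate a sixteen-carbon chain with 31 deuteriums, whose carboxylate appears near m/z 286.4. Elongation would also give a different mass.

Next I consider whether fatty acid feeding suits this organism. Bacillus subtilis depends on branched chains for membrane fluidity, so palmitate alone under cerulenin could leave stiff membranes and dying cells. Here anteiso-pentadecanoate supplies the branched partner, while albumin limits free fatty acid toxicity. Exponential growth after two passages argues for functioning membranes, and the culture without fatty acids tests whether the inhibitor holds.

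Could palmitate simply stick to the cells and follow them into the extract? It could, but free palmitate should separate from diglucosyldiacylglycerol on C18. A noncovalent adduct formed in the source would carry the mass of an extra chain, so it would not match the expected precursor. The cell-free medium and unlabeled cultures further address contaminants and coincidental masses. Heavy deuteration may make the lipid elute slightly earlier, which is expected and does not weaken the identification.

The remaining question is scope. Cerulenin forces reliance on supplied fatty acids, so the result would not measure how much an untreated wild-type cell incorporates. However, the stated question is only whether incorporation can happen, and these conditions test that directly.

I would read the outcome as a yes and go ahead as planned. I am quite confident that it would show intact incorporation of external palmitate into diglucosyldiacylglycerol under these conditions, with little risk that recycling or carryover explains the signal.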